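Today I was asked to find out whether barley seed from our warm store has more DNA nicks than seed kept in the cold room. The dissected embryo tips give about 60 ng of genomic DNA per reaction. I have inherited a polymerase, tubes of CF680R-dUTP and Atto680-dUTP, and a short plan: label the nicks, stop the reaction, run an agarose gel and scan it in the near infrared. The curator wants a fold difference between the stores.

With less than 100 ng, I need CF680R-dUTP, which gives over ten times the signal. Atto680-dUTP would suit 100–500 ng.

The plan is missing a cleanup. Free nucleotide will run far ahead, but CF680R-dUTP stocks can carry fluorescent impurities that travel with genomic DNA, as can some Atto680-dUTP batches. Even a sharp band could overstate incorporation, and the extra light in every lane would make the two stores look too alike. Here is what I will do.

1. I will set up the samples alongside no-polymerase and no-DNA controls, all with the full amount of dye-dUTP.

2. I will pass every stopped reaction through a P30 gel-filtration spin column before loading. Small molecules stay behind while DNA flows through. This step matters most.

3. I cannot predict the background from this batch, so I will also load unpurified duplicates of the controls. A genomic-position band without DNA means comigrating impurities, and the no-polymerase lane also catches material sticking to DNA. Both purified controls should be nearly blank, or I purify again. I could drop the column only if the unpurified controls were negligible beside my faintest sample.

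4. I will measure DNA after cleanup, since recovery varies, and include a dye calibration in the gel. Dye per microgram is (sample intensity − no-polymerase intensity) / (calibration slope × micrograms of DNA in the band). The calibration alone cannot distinguish impurity from incorporated label.

5. I will mix heavily nicked DNA with cold-room DNA in several proportions at constant total mass and check that the signal rises linearly.

One nick can take up several labels, so the curator will get a warm-to-cold ratio. An absolute count would require a standard of known nick density.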